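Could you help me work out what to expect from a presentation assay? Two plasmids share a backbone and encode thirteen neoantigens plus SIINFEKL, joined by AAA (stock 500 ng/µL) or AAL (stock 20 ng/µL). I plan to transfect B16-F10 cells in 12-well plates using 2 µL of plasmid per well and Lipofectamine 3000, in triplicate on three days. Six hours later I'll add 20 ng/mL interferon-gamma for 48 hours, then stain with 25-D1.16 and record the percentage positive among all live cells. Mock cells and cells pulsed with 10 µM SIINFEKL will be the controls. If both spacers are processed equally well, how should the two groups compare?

Let's start with what goes into each well. Two microlitres of the AAA stock gives us 1,000 ng, while two microlitres of AAL gives us 40 ng. The usual 12-well lipofection recipe was built around concentrated plasmid preparations and assumes about 1 µg of DNA, at a suitable ratio to lipid. Pipetting by volume only works when the stocks are similar, and ours differ 25-fold.

Could 40 ng still be enough? We would need delivery or presentation to be nearly saturated at one twenty-fifth of the usual dose, which is unlikely. With no carrier DNA, we should get fewer transfected cells and fewer copies in each. Since we score positives among all live cells, every untransfected cell lowers the result, and weak expressers may fall below the 25-D1.16 gate. Interferon-gamma raises H-2Kb and processing capacity, but it cannot supply missing antigen. Our mock and peptide-pulsed controls could both look perfect, because neither measures delivery.

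So even with equal processing, we should expect AAA to give a clearly higher percentage positive, probably severalfold or more, with AAL possibly near mock. The gap need not be exactly 25-fold, and it would tell us nothing reliable about the spacers. We should concentrate or re-prepare AAL and use equal DNA mass, volume and reagent amounts, ideally about 1 µg per well, which would take 50 µL of the current stock. With a co-transfected fluorescent marker to confirm matched delivery, equally processed spacers should then give similar results.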